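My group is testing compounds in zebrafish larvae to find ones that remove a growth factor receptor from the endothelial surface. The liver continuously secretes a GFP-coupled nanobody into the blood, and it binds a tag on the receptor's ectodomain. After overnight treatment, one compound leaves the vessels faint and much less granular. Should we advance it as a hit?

Your images build up as circulating nanobody binds receptors and follows them into endosomes, where fluorescence can accumulate despite acid and degradation. An endocytosis inhibitor could therefore fade the vessels while leaving more receptor exposed.

Before advancing the compound, sum granular and membrane GFP in untreated larvae, confirming the granules with an endosome marker. If they supply most of the light, suspect reduced uptake. This behavior is not established for your receptor, so measure the surface directly with an extracellular pHluorin tag, and check that receptor expression and liver secretion survive treatment.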